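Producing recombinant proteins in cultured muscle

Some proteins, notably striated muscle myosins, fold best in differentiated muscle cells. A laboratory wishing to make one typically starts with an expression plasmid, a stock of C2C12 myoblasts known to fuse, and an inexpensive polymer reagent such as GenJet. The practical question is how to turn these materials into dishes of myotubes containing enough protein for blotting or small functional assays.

Transfect the myoblasts as an intact monolayer and differentiate them the same day. The manufacturer recommends transfecting trypsinized cells in suspension, but this leaves many rounded cells and only a few small myotubes with little expression. Detachment and concentrated polymer may stress cells that need close contact to fuse, although the cause is unproven. Neither plating more cells nor transfecting mature myotubes solves the problem.

1. Seed 300,000 myoblasts per 35 mm dish. Grow them to about 95% confluence, which takes roughly 36 hours.
2. Combine 2 µg plasmid with 8 µL GenJet in 200 µL serum-free DMEM, and leave for 15 minutes at room temperature.
3. Replace the culture medium with a separate 200 µL of serum-free DMEM, then add the complexes dropwise. This helps cover the cells without diluting the complexes while they form.
4. Incubate at 37°C for 20 minutes. Doubling the time or dose offers no clear benefit.
5. Add 2 mL warm growth medium and incubate for 3.5 hours.
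6. Rinse with PBS. Add 2 mL DMEM containing 2% horse serum, 1 µM insulin, 25 mM HEPES, and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic.
7. Renew the medium daily and harvest on day 7. Expression plateaus around then, and older monolayers may detach.

Look for elongated myotubes in brightfield. For fluorescent proteins, photograph five random fields at fixed settings and compare fluorescent area multiplied by total intensity. Confirm expression by Western blot.

Expect about a quarter less protein than with optimized JetPrime, at a little over a quarter of the reagent cost per unit of protein. Structural work will probably require viral delivery.

Support for this procedure is limited to one tagged motor fragment. Full-length myosin is untested, and the 3.5-hour interval may not be optimal. Run a harvest time course for each new construct.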